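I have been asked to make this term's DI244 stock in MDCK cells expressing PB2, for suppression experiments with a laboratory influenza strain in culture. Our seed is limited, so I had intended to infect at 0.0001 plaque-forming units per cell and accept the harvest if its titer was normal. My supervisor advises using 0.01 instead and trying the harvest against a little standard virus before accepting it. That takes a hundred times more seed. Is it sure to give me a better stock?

Yes, for this particle in these cells, 0.01 gives a much more potent stock than 0.0001. My original plan would give normal plaque and hemagglutination titers, but much less DI RNA and over tenfold weaker suppression. I would accept a weak stock without noticing. Perhaps particles lacking the DI segment multiply because the cells supply PB2 anyway, though poor copying or packaging in the longer culture could also explain it. The advice works in either case.

Here is what I need to do.

1. Infect the PB2 cells at 0.01 plaque-forming units per cell. The advantage over 0.001 is uncertain, but 0.01 is the sensible default. I won't go up to 0.1, which gives slightly lower titers and weaker suppression despite similar DI RNA.
2. Follow the plaque titer on PB2 cells and harvest at its peak, because it falls afterward.
3. Give ordinary MDCK cells 125 μL of harvest per million cells. Set up replicate wells, including controls that receive medium alone in place of harvest.
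4. Add standard virus to every well at a multiplicity of 0.01. Keeping this low is essential, since a challenge of 10 hides differences between batches.
5. Collect the supernatants at 24 hours and plaque them on ordinary MDCK cells, where only standard virus forms plaques.
6. Divide the control titer by the treated titer to get fold suppression, and rank any candidate harvests on that number.

If someone offers me an old low-multiplicity stock to save seed, I will compare it with a strongly suppressing 0.01 batch at equal plaque titer, in replicate. If it is weaker beyond assay variation, it gets replaced, whatever its RNA level.

I will spend the extra seed and accept the stock on how well it suppresses the challenge.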